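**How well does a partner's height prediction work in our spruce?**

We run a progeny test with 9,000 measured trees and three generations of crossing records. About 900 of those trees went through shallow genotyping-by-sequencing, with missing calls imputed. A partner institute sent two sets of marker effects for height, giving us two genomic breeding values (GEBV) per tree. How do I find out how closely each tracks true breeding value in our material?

Shallow sequencing samples only a few reads per site, so some heterozygotes are called as homozygotes and many genotypes must be inferred. Meanwhile, stray pollen and swapped tags put errors into crossing records. Your GEBV therefore contain variation that does not follow the pedigree. A sum of marker effects is theoretically fully heritable, but yours may fall far short, so its residual variance needs estimating.

For each equation, proceed as follows.

1. Drop records from trees used in training. Keep ungenotyped relatives and build the relationship matrix A from all three generations.

2. Fit GEBV = mean + additive tree effect + residual. Each equation weights unreliable markers differently, so their heritabilities may differ. If either is clearly below one, allowing for a standard error of perhaps 0.1, investigate parentage, labels and imputation.

3. Use bivariate REML to fit that model together with height = fixed site and block effects + additive tree effect + residual. Give the genetic effects covariance G ⊗ A, with G unstructured.

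4. Estimate both residual variances and the residual covariance. You would omit the covariance only if no tree had both observations. Begin with univariate variances and small covariances, putting at least 5% of GEBV variance in its residual. Require only positive definite matrices.

5. Calculate accuracy as G₁₂/√(G₁₁ × G₂₂), and present it alongside GEBV heritability, with standard errors for both.

6. If the GEBV residual converges to zero, you can fix it near zero and remove the residual covariance. Otherwise, retain the free fit.

Step 4 matters most. Counting independent noise as genetic should scale accuracy by roughly the square root of GEBV heritability, while ignoring a positive residual covariance should push it upward. Don't assume they cancel. Direct evidence on these biases is thin, so refit with the constraints to check your own sensitivity. Free residuals will not rescue bad genotypes or an equation unsuited to your trees.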